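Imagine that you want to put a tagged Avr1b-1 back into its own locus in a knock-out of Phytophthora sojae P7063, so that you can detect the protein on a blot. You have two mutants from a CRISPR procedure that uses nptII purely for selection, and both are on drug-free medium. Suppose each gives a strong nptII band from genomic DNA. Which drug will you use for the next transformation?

Most of you will say anything except G418. But those identical bands can hide two very different recipients. One that still creeps across G418 and makes nptII transcript will bury you in false positives. One that has lost all resistance and detectable transcript gives no colonies without plasmid, and real transformants with fresh nptII.

So find out which you have. Put both on 50 μg/ml G418, alongside wild type and a resistant line. Any growth disqualifies a mutant. Next, look for nptII transcript by RT-PCR, with actin and the resistant line as controls. You want actin present and nptII undetectable.

Give your donor synonymous changes at the old guide sites, in case Cas9 and the guide linger. When you transform, treat some of the same protoplasts without plasmid and plate those on G418 as well. Afterwards, purify, genotype and check expression, because correct insertions at Avr1b-1 are often silent or weak, even in wild-type recipients.

Which drug, then? For a sensitive, transcript-negative mutant, supply fresh nptII and use G418.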